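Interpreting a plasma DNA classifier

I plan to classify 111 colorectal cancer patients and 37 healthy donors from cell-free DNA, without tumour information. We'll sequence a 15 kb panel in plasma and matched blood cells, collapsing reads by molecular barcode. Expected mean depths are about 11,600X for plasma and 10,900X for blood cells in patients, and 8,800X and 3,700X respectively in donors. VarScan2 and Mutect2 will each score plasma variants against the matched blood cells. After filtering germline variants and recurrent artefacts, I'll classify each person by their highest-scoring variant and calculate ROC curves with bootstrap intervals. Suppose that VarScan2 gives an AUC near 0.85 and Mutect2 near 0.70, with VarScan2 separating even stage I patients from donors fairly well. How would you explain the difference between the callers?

The explanation depends on what each score measures. VarScan2 derives its somatic score from Fisher's exact test on plasma and blood-cell read counts, so confidence depends strongly on blood-cell depth. Mutect2's tumour log odds mainly reflects plasma evidence and base qualities, with the matched sample used largely for filtering. Here, blood-cell depth is about three times higher in patients, whereas plasma depth is only 1.3 times higher.

Consider an identical background artefact at 0.1% in plasma, absent from blood cells. A patient has about 12 variant reads in 11,600 against none in 10,900, giving a p-value of roughly 0.0004, or a Phred score of 34. A donor has about 9 in 8,800 against none in 3,700, giving roughly 0.04, or a score of 14. The same noise thus scores more than twice as high in the patient. Taking each person's highest score across 15 kb selects exactly such events, and removing recurrent artefacts leaves sporadic ones behind. This is ample to produce an AUC gap of 0.15, and bootstrapping would simply reproduce the bias.

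A real advantage is possible, because Mutect2's filters can discard true variants at very low fractions. However, stage I tumours often shed too little DNA to be recognised without prior knowledge of their mutations. Good separation in that group fits a depth effect, which applies regardless of stage.

The likeliest explanation is therefore that VarScan2 is partly classifying people by blood-cell sequencing depth. Mutect2's 0.70 is probably nearer the real performance, although unequal plasma depth could affect it too. Downsample both sample types to matched consensus depths across groups, or sequence the donors to the patients' depths, and rerun both callers. Rescoring patients with their known tumour mutations removed, where available, would be a further check. VarScan2's AUC should fall after matching, especially in stage I, and only an advantage that survives should be credited to the caller.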